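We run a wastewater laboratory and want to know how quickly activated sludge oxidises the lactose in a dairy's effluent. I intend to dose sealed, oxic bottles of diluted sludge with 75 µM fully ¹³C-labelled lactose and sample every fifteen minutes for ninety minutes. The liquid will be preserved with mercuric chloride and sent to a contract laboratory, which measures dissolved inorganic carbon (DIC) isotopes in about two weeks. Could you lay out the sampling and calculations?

Your plan needs an independent measure of lactose consumption. Any cells that survive the mercury can respire leftover lactose while the vials wait, and converting just a tenth of your dose would add 90 µM labelled DIC. Such failures are known from sediments. Their cause is unsettled and I cannot say how likely they are in sludge, but organic matter can bind mercury. Neither sterile controls nor stored standards would warn you.

Start by adding label to poisoned liquid from live sludge. Have some vials read at once and others after two weeks. If labelled DIC climbs, fix the samples more effectively or arrange faster analysis.

During the experiment, remove 5 ml at time zero and every later point, replacing it with filtered air. Put 2 ml, without poison, straight into a freezer at −20 °C or below. This portion is what lets you judge each result. Transfer 3 ml to a gas-tight, nitrogen-flushed vial holding at least 50 µl of saturated mercuric chloride, which requires hazardous-waste disposal. It is sensible to filter both portions at 0.2 µm and chill the vials, though neither guarantees stability.

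Have labelled and unlabelled lactose measured in the frozen portions by GC–MS, with standards matched to the liquid's salinity. The sealed vials each receive 50 µl of 20% phosphoric acid before CO₂ isotope analysis.

Next, work out E = [DIC] × (¹³C atom fraction in the sample − natural atom fraction), expecting roughly zero at the start. Require E ≤ 12 × (S₀ − Sₜ), where S₀ and Sₜ are the starting and remaining labelled lactose concentrations. Reject and list vials that break this limit beyond combined measurement error. Sludge also retains carbon in biomass, so shortfalls are ordinary and passing does not rule out slight inflation.

Finally, fit the accepted values against time, adjusting for removed liquid, headspace CO₂ and sludge dilution, and divide by the fraction of lactose that is labelled.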